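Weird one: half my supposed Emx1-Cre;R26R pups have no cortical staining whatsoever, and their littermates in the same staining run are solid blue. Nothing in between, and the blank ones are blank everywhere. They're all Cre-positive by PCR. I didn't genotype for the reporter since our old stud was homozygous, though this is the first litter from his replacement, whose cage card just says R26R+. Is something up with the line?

The line is probably fine, and your new stud is almost certainly heterozygous for R26R. With dams lacking the reporter, half his pups would inherit no lacZ and be completely blank despite carrying Cre. "R26R+" often just means carrier.

- Run the three-primer Rosa26 PCR on him and your leftover pup DNA. He should show both wild-type and reporter bands, and only blue pups should carry the reporter.
- If so, replace him with a confirmed homozygote, or keep him and genotype every litter. Your blue pups remain usable.
- If blank pups do carry the reporter, retest with Emx1-Cre-specific primers, since generic Cre primers would miss a driver mix-up.

Write the zygosity on his card, and check future studs before pairing.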